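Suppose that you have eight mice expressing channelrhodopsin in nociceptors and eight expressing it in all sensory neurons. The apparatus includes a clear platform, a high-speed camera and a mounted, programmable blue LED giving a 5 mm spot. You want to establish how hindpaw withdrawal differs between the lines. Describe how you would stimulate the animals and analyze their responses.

Model answer: The groups differ in which cells a stimulus recruits, and the stimulus has a shape in time as well as a strength. An abrupt input synchronizes the recruited cells, which may mask differences in how their signals interact.

The obvious choice, square pulses of varying intensity, gives these lines similar fast and slow latency clusters, differing mainly in proportion. Under gradual light, nociceptor-targeted mice withdraw consistently, while individual pan-sensory mice are sometimes prompt and sometimes very late. Co-activated touch fibers may be inhibiting nociceptive signaling, but this is untested. Pulses alone would therefore understate the difference.

I would make waveform an experimental factor. First I would find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities, then give three at each of several higher steps. I would also give at least seven 15 s linear ramps, counterbalanced with the pulses, leaving at least two minutes between trials. All mice would get the same ramp, piloted to make the faster line withdraw at roughly 1–2 s, and opsin-negative mice would receive it in full to exclude heating.

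I would plot cumulative latencies for each waveform, retaining nonresponses as censored. With the mouse as the unit, I would compare both median ramp latency and its within-animal coefficient of variation.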